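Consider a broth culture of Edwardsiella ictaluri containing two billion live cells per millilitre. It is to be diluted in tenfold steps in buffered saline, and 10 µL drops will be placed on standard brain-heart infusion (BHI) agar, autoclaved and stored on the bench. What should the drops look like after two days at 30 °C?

Arithmetic predicts about 200, 20 and 2 colonies at the fifth, sixth and seventh steps. It assumes, though, that a cell's prospects don't change with spacing. Wherever cells collectively make their surroundings habitable, recovery falls as they are spread out.

Heat and light probably leave peroxide in this agar, which dense drops can remove and sparse drops cannot. Be prepared for solid growth, then patches, then abruptly nothing. Whether and at which step this happens can't be predicted, but a count from such drops could make the culture seem thinner than it is.

To obtain countable E. ictaluri colonies, supplement the agar with bovine liver catalase at 100 U/mL. Add it freshly dissolved and filter-sterilized at 45–50 °C, and refrigerate the plates in darkness. Use this agar for all counts, including those against which a selective medium is assessed.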